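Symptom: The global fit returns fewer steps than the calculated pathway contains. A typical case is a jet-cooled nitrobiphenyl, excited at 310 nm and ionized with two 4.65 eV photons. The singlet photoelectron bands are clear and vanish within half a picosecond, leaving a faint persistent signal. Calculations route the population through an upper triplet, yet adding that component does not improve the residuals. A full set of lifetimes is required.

Possible cause: The triplet may hold population for picoseconds while giving almost no electrons. Its hole generally survives ionization, so a deep hole can put the corresponding cation state out of range. Good residuals cannot exclude this.

Diagnosis: Work out the main orbital occupancy of all states, with a separate triplet calculation. Mark triplets that have no equivalent among the low singlets. Delete the excited electron from each occupancy to find its cation, and calculate eKE ≈ 9.3 eV − [E(cation) − E(state)], where eKE is the electron's kinetic energy. Use that excited state's geometry throughout. Values around zero or lower make invisibility plausible. If all are comfortably positive, investigate rapid decay or overlapping bands.

Remedy: Probe suspect states with extreme-ultraviolet light and inspect high binding energies. Extra delay points will not open a closed channel. Also collect transient absorption in hexane at the same pump wavelength, looking for a picosecond decay paired with a rise. Real accumulation rules out immediate emptying, but check a second solvent because cooling can look similar.

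Limits: Solution constants are not gas-phase lifetimes. The deep-hole explanation remains an inference until ionization calculations or higher-energy spectra support it.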